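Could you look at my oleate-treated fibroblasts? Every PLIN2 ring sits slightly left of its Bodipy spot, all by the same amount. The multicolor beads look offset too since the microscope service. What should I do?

This is almost certainly a channel registration error from the service. The beads carry both colors in the same place, so their offset has to come from the instrument. A shifted dichroic, filter or camera, or a lost software correction, would all do it. Your staining is probably fine, and the existing images should be recoverable.

1. Image 0.1 to 0.2 µm multicolor beads using the same objective, filters, zoom and acquisition mode as the cells. Take an unsaturated z-stack, since there may be an axial shift too.

2. Measure the offset between channels at the center and corners. A constant shift needs only a translation, while one that varies across the field needs an affine correction. If you acquire sequentially, reverse the channel order once. An offset that flips direction suggests drift or stage movement.

3. Send the bead images to the facility manager or engineer and ask for realignment, including a check that the saved channel calibration was restored. Meanwhile, make sure the cubes are seated and the DIC prism is out, but leave internal optics alone.

4. Correct your existing images using the bead measurements. In Fiji, split the channels, apply Image, Transform, Translate to one with bilinear interpolation, and merge again. For rotation, scaling or axial shifts, Chromagnon can calculate the correction from your bead stack.

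5. Test the correction on a fresh bead field. Aim for a residual error below one pixel, then apply it unchanged to the cells. The rings should now sit around their cores.

Don't align the PLIN2 directly to the Bodipy, because that builds in the result you expect. Keep the raw files and mention the correction in your methods.

You can carry on imaging if the offset is stable and you take beads each session. Capture them for every objective you've used since the service before anyone realigns the scope, or you'll lose the reference for those images.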